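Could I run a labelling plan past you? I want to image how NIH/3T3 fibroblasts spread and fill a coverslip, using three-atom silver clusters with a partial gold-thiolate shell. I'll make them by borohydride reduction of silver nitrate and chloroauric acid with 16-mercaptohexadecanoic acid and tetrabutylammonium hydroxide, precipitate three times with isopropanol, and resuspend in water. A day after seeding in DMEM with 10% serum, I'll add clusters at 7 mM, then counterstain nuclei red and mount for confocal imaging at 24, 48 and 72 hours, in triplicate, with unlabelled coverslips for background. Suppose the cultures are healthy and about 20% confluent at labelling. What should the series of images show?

I'd expect the labelled coverslips to show rounded, dying cells and debris by 24 hours, and few attached cells by 48 and 72 hours. Only the unlabelled cultures should spread and approach confluence.

What stops me is the 7 mM. With three silver atoms per cluster, that is 21 mM silver, or roughly 2.3 grams per litre. Free silver ions harm fibroblasts at roughly micromolar to tens of micromolar concentrations. Could the shell make it safe? Thiolates bind silver tightly, and chloride and serum will capture some of what escapes, but the shell is partial, and releasing just 0.1% would supply about 20 µM. That leaves very little margin over three days.

Even if the metal stayed put, you would be adding at least millimolar amounts of a long-chain, soap-like ligand, probably with tetrabutylammonium counterions. Precipitation removes excess reagents, but leaves the coating and the ions that balance its charge. The medium contains only a few tens of micromolar albumin, far too little to mask all that. The carboxylates could also bind much of the calcium and form aggregates, so you may see bright deposits and stained dead cells that could be mistaken for successful labelling.

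I'd first check whether 7 mM was meant to be the stock concentration. If it really is the final dose, try a series from about 1 to 100 µM, with a live/dead stain and cell counts against untreated cultures through 72 hours. Then use the lowest dose that gives a clear signal above background without slowing growth. At such a dose, you have a reasonable chance of seeing fluorescent cells around red nuclei gradually filling the coverslip.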